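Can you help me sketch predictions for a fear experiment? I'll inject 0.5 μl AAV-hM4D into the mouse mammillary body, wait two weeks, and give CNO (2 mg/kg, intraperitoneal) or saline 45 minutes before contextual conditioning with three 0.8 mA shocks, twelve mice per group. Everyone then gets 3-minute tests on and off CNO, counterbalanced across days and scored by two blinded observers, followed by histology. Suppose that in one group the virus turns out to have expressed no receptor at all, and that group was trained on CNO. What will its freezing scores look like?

With no hM4D, CNO has no designer receptor to act on, so these mice should learn like saline-trained controls. Three 0.8 mA shocks normally give solid contextual freezing, very roughly 40 to 70% depending on strain and chamber.

The possible complication is that some CNO converts to clozapine, which acts on native receptors. To alter the pattern, it would have to sedate the mice, weaken learning, or create an internal state distinct enough to govern recall. At 2 mg/kg, the resulting clozapine exposure is low, and substantial effects of that kind are unlikely in mice without the receptor. Any shift should be small beside the variation among twelve animals, and counterbalancing spreads the mild extinction from repeated testing across both drug conditions.

So sketch two bars of about equal height for the tests on and off CNO, both near the level of the saline-trained group tested on saline. Freezing may dip a little on the second test day, whichever injection is given, but there should be no appreciable memory deficit or dependence on CNO for retrieval.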